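Why should a cellulose powder yield less glucose than it contains? Analysts swell it in sulfuric acid for an hour before breaking it into sugars. That suffices for fine grades, but some coarse ones stay partly undissolved, probably because acid enters them slowly, and they need milling and longer swelling. Any assay counts only the material that its reagent reaches.

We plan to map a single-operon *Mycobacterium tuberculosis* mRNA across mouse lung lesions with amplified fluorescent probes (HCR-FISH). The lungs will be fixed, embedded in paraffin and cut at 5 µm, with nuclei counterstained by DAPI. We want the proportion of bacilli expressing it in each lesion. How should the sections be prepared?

Here too a reagent must travel into something dense, and whatever it fails to reach will be recorded as absent. The probe takes the place of the acid, and each bacillus, wrapped in capsule and mycolic acids, is a coarse grain. Customary heat, protease and lysozyme leave those coats largely untreated. They would probably admit enough probe for abundant rRNA but miss much scarce mRNA, making the expressing proportion too low.

A section cannot be milled, and extra lysozyme is unlikely to help while its substrate lies covered. Remove the layers from the outside in, with RNase inhibitor in each solution. Begin with amylase and pullulanase for an hour against the capsule. Continue with 1% SDS for 15 minutes, proteinase K, achromopeptidase, and 0.2 M HCl for 2.5 minutes. Next apply the recombinant mycolate esterases TDM hydrolase and lysin B, at 1 and 1.5 mg/mL, for two hours at 37°C. Finish with 10 mg/mL lysozyme for an hour and, last, retrieval at 95°C for 15 minutes. Success varies between laboratories, so before mapping, confirm that you can detect an mRNA that the bacilli are known to express.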